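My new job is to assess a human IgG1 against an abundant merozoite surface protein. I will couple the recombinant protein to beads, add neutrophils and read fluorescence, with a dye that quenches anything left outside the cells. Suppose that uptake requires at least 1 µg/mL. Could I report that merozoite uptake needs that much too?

Beads merely stuck to cells would be the usual objection, but the quencher takes care of those.

What bothers me more is measuring one purified piece and speaking for the whole. Binding can rely on contacts or shapes that only the surroundings provide. Some small antibody fragments recognise their receptor on cells only when a drug is present, possibly because they touch both.

My antigen would be missing its membrane and neighbours. If those help, my threshold would be too high, and I might write off a good antibody.

This happens with sporozoites, probably because of their crowded coat. Antibodies to circumsporozoite protein that need 1 µg/mL on beads can work on live parasites at 5 ng/mL, so those titrations belong in low ng/mL. Merozoites may differ, and I can claim only a bead threshold until I check. I will titrate on intact merozoites, fivefold from 125 to 0.04 ng/mL, against no-antibody wells, and extend upwards if uptake is absent or still climbing.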